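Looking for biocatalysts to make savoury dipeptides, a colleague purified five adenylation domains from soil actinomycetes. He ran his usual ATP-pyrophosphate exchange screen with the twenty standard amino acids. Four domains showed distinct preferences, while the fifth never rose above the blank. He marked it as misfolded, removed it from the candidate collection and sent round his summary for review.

The fifth domain has been rejected too early. His assay depends on adenylation running backwards, so an enzyme that works almost entirely forwards can look dead. The evidence for this failure is limited and comes from fungal work, but an overnight hydroxylamine rescreen will test his protein.

For all twenty substrates, he should prepare 300 µL at pH 8 containing 75 mM Tris, 150 mM hydroxylamine, 15 mM MgCl₂, 10 mM ATP, 5 mM amino acid and 10 µM enzyme. Following 16 hours at 30 °C, an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl will colour any hydroxamate formed. He should centrifuge, read at 540 nm, subtract individual no-enzyme blanks and rank signals that clearly exceed the no-amino-acid control.

Any leading hit needs an intact-mass check on a construct including its phosphopantetheinylated carrier. About two equivalents each of substrate and ATP will help keep multiple loading from masking the expected gain of amino acid mass minus 18.01 Da. Misfolding, poor boundaries or an untested substrate become the main suspects only if both screens fail.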